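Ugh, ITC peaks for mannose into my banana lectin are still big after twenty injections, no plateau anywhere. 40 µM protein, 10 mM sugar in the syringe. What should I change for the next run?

Raise the mannose in the syringe to about 150 mM. Banana lectin binds mannose weakly, with a Kd in the low millimolar range, and a full syringe of 10 mM only brings the cell to about 2 mM, so you probably haven't reached half saturation. With 150 mM you'll finish near 25 mM.

For the next run:

1. Dialyse the protein and dissolve the mannose in the final dialysate. Make it the night before so the anomers equilibrate, and check that the pH matches.
2. Keep 40 µM protein if supplies are tight, but use 100 to 200 µM monomer if you can. This improves the signal over the dilution heat without much changing the sugar needed.
3. On a 200 µL cell at 25 °C, try a 0.4 µL throwaway injection, ten of 1 µL, then fourteen of 2 µL, spaced 150 to 180 seconds apart. The small ones capture the steep early part.
4. Run the identical titration into dialysate and subtract it injection by injection, because dilution heat is substantial at this concentration.
5. Fix the stoichiometry when fitting, using two sites per monomer from the crystal structures. Expect a smooth decay rather than a sigmoid. Kd is fairly insensitive to the value you fix, but ΔH depends directly on it and on your active protein concentration.

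Before using more protein, titrate your existing 10 mM mannose into buffer. Much smaller peaks mean your heat came from binding or a mismatch with the protein solution, and injecting buffer into protein will expose the latter. Equally big peaks point to the sugar solution or residue in the syringe, so remake it and clean thoroughly.

If dilution heat swamps the signal at 150 mM, drop to 75 mM and use more protein, or try methyl α-mannoside, which also removes the anomer complication. If you only need to rank sugars, haemagglutination inhibition will do it with far less protein.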